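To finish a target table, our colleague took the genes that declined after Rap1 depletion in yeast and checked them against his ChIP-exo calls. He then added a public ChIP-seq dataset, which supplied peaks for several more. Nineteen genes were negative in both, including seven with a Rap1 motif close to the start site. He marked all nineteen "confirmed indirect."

Adding the second dataset was sensible, but "confirmed" goes too far. Both assays rely on crosslinking and immunoprecipitation, so they can fail at the same occupied site. The seven motif-bearing genes should read "possibly direct, binding unconfirmed." The other twelve can read "likely indirect," provided a full promoter scan extending past the start finds nothing.

Because motifs can be chance matches, settle the seven with an independent test. Mutate each motif in place, then measure expression with and without Rap1 depletion. A direct target should lose expression and become less responsive to depletion.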